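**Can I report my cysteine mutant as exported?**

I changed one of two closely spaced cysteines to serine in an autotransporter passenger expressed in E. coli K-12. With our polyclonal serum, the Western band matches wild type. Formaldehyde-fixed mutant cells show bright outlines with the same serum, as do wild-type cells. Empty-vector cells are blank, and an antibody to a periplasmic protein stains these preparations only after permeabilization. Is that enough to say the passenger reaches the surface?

Yes, you can report it as exported.

Surface staining becomes hard to interpret when a mutant gives a normal Western band but the cells are dark. A substitution, including one in a cysteine pair, can apparently alter the folded passenger enough to hide the epitopes a serum needs, even though the protein is outside and functional. In that situation you would need independent evidence, such as protease accessibility or staining for a distant tag, before claiming an export defect.

Your mutant cells have bright outlines, so the serum plainly still recognizes the passenger. Hidden epitopes would cause a missing signal, and you have a positive one. The blank empty-vector cells show that the signal depends on your protein, and the periplasmic control shows that antibodies are not getting through the outer membrane.

Go ahead with the usual interpretation. Show mutant, wild type and both controls at matched imaging settings, and state that the passenger was detected on the surface of intact cells. That claim needs no additional digestion or tagged construct.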